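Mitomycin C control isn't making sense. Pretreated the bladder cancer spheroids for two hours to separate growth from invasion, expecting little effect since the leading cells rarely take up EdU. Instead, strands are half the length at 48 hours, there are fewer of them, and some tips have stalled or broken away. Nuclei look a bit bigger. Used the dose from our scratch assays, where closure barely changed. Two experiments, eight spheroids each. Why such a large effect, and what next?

My best bet is that your strands need division behind the leaders. Followers and the spheroid rim supply the cells that lengthen a strand, so stopping them can leave tips stalled or detached even if leaders rarely take up EdU. A scratch assay is usually shorter and has a whole monolayer to draw on.

Two other causes are worth considering:

- Mitomycin may be impairing invasion through DNA damage. Its crosslinks cause stress, senescence and death that build over 48 hours, so a dose that suits a scratch assay can be too harsh here. Bigger nuclei fit arrest in S or G2 and don't by themselves prove toxicity, though they may hinder passage through tight matrix.

- Leaders may cycle more than you think. A short pulse misses cells in G1 or G2, and leaders can be replaced from behind. In some 3D strands, cells replicate DNA at the rear and drift forward in G2, so tips can divide often despite little EdU. This may not hold in your line, so check untreated strands with phospho-histone H3 scored by position, a 24-hour EdU label and nuclear tracking.

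The quickest way to separate supply from damage is to image every 15 to 20 minutes from embedding. Normal early tip speed, followed by thinning and breaking strands, favors supply, especially if detached cells keep moving. Early slowing or dying cells favors damage. In your existing images, count nuclei per strand and check how far the detached cells traveled.

In the same run, I'd try your current dose alongside a third and a tenth of it, washing thoroughly before embedding. Check EdU at 24 and 48 hours, plus cleaved caspase-3 or a dead-cell dye, and keep the lowest dose that holds the arrest.

Include an independent block too. Palbociclib at 0.5 to 1 µM, left in throughout, works if your line has functional RB, which several bladder lines, including 5637, lack. Otherwise use aphidicolin at about 1 to 3 µM, bearing in mind that it causes replication stress.

If both blocks shorten strands while cells remain viable and motile, proliferation really contributes to invasion. To compare motility alone, use tip speed over the first 12 to 24 hours.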